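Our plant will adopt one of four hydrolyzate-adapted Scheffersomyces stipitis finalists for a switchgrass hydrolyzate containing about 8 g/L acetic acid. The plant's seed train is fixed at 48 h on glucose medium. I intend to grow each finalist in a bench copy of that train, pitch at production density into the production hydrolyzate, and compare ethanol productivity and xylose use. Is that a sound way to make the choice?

Yes. Separate glucose and xylose precultures earn their keep earlier, when adapted strains are being screened in dense xylose medium with acetic acid and each sugar brings different candidates to the top. Your finalists will only ever reach the fermenter through one seed train, and you are reproducing it in front of the real feed. A ranking from xylose-grown seed would describe an inoculum the plant will never use.

Run replicate fermentations as planned, compare volumetric ethanol productivity alongside specific rates, and adopt the finalist that does best.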